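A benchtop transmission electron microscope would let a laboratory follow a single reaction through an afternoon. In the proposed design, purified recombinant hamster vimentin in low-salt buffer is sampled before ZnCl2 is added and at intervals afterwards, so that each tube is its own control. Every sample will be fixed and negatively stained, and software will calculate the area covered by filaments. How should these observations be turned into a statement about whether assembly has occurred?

Every sample after the baseline contains zinc and passes through grid preparation. Under those conditions this vimentin appears as scarce, heterogeneous material, although zinc makes it associate reversibly and form long, thick fibres on glass.

Roughly, coverage equals the amount associated, times the fraction retained on the grid, times the fraction recognizable as filaments. Low coverage implies little association only if both fractions are substantial. Either might be small: fibres may be lost in preparation, or the solution may hold irregular aggregates that glass and shear draw into fibres.

To remove the retention term, assemble where you image and wash nothing. Mix 5 µL of 10 µM vimentin with 5 µL of 5 mM ZnCl2 on a slide, cover, and view by differential interference contrast after 15 minutes at room temperature.

To remove the shape term, use sedimentation, which collects filaments and aggregates alike. After 1 hour in 500 µM ZnCl2, spin at 100,000 g for 30 minutes at 4 °C.

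Replace the coverage score with slide images and pellet-to-supernatant comparisons, taken with and without zinc.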